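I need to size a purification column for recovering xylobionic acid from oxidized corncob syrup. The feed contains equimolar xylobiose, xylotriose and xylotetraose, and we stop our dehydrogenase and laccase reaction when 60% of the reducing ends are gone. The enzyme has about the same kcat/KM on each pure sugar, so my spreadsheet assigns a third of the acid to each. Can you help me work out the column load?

Efficiencies measured one sugar at a time need not predict shares in a mixture. Longer chains may go first, leaving less xylobionic acid than your spreadsheet assumes, although this is not established for most enzymes.

Before sizing anything, run the syrup in triplicate with your process acceptor and enzyme doses. Measure each sugar and acid by calibrated chromatography at several points through 60% overall conversion, confirming that each chain length balances. Obtain pairwise selectivity from the fractional conversions as ln(1 − fA)/ln(1 − fB). Then calculate the load as batch volume times the acid concentrations measured at your stopping point.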